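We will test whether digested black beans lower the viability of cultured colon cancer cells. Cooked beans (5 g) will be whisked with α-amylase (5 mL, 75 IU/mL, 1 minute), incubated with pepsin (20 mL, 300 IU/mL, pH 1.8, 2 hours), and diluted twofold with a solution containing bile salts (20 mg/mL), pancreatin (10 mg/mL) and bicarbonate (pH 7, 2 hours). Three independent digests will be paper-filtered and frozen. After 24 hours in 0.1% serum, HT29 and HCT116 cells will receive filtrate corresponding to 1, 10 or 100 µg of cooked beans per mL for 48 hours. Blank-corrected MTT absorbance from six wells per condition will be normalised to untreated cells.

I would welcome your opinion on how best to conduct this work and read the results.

The first thing I would check is how much digestion fluid reaches the cells, since bile salts and proteases can lower an MTT signal by themselves. Your digest comes to roughly 60 mL, containing about 83 mg of beans, 10 mg of bile salts and 5 mg of pancreatin per mL. The top dose is therefore diluted about 830-fold, leaving roughly 12 µg/mL bile salts (25 to 30 µM) and 6 µg/mL pancreatin. Bile toxicity generally needs around 100 µM or more of the harsher free acids, and considerably more of the conjugated ones, so it is unlikely here.

Proteases have a long time to act, and 0.1% serum supplies little inhibitor. However, this crude pancreatin is about 400 times more dilute than a 0.25% trypsin solution, only part of it is protease, and it loses activity during digestion and culture. Pepsin is inactivated at neutral pH. Substantial detachment seems unlikely, and changes in medium pH or osmolarity will be negligible.

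Bean polyphenols can also reduce MTT directly and hide a loss of cells. At roughly a few milligrams per gram of beans, though, they would reach only a few tenths of a µg/mL, too little to matter much, especially if you replace the medium before adding MTT.

I would run the experiment as planned, making the large dilutions serially and checking attachment before the assay. A bean-free digest at the top dilution is a cheap confirmation, and I expect it to match untreated cells. Average the six wells for each of your three digests. A dose-related fall can reasonably be attributed to the digested beans and reported as reduced MTT viability under low serum, although it would not distinguish death from slower growth or show cancer selectivity. These doses are low, so a flat response would not exclude activity at higher ones.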